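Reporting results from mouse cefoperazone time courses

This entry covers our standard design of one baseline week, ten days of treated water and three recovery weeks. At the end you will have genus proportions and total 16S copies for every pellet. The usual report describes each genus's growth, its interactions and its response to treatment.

1. Compute Var(total/overall mean), because log-ratio Lotka-Volterra fits assume unchanging load.
2. At roughly 1 or above, withhold relative growth rates, because their agreement with absolute estimates can disappear completely.
3. Lead with treatment responses, which are sturdiest. Keep interactions with caution, since they fare reasonably even though load multiplies them alone.
4. Confirm locally, because this cutoff is provisional. Run ridge on log-ratios and on log abundances (proportions times scaled totals), subtract the reference genus's parameters from the latter fit, and correlate each parameter group.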